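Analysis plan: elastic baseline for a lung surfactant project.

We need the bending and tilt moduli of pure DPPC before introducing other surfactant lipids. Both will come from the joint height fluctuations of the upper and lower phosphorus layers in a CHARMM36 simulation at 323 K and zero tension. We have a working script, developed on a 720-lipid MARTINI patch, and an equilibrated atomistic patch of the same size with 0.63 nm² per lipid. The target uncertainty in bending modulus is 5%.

System size. Production will use a new patch of 2,048 lipids. Leaflets share their undulations only below a decoupling wavevector qd, which is about 0.82 nm⁻¹ for CHARMM36 DPPC, a quarter below MARTINI's 1.1 nm⁻¹. The required lipid count scales as 1/qd², so the development size does not transfer.

A box will be accepted only if it supplies more than three distinct nonzero magnitudes below 0.9qd, provisionally 0.74 nm⁻¹. We enumerate these as q = (2π/L)√(i² + j²), with integer i and j and L = √(Na/2) for N lipids of area a. The existing patch supplies only 0.42 and 0.59 nm⁻¹, however long it runs. The new one supplies 0.25, 0.35, 0.49, 0.55 and 0.70 nm⁻¹.

Sampling. Long atomistic undulations relax slowly, and several hundred nanoseconds will probably miss our target. We will begin with 1.5 µs after equilibration and extend as needed.

Estimation. Each leaflet's phosphorus heights will be gridded and Fourier transformed, normalizing by the number of grid points. From the cross-spectrum C(q) = Re⟨h₊(q)h₋(q)*⟩, we will fit

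L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

The bending modulus κ, tilt modulus κθ and qd will all be adjustable. We will then reset the window using the fitted qd and refit. If fewer than four magnitudes remain, we will build a larger patch.

Uncertainty. We will report the scatter among wavevectors of equal magnitude and the sensitivity to fitting range. Because qd lies near √(κθ/κ) in DPPC, κθ and qd can compensate for each other and will be reported together.

Checks. We expect roughly 26 kT for κ and 60 mN/m for κθ. Agreement with MARTINI will not be required, since that model is about 10–15% stiffer in bending and twice as stiff in tilt. The sizing evidence is narrow, so each later mixture will get its own qd estimate and wavevector count.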